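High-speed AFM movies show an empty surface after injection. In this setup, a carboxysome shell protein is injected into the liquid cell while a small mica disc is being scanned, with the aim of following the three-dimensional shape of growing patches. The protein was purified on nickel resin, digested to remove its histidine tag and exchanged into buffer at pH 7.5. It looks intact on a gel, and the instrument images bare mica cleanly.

Switch to an undigested aliquot, with tag and linker attached, and inject it into MES or phosphate at pH 6.5 without divalent cations. Digestion probably removed the protein's anchor. Histidines gain positive charge in mild acid and bind the negatively charged mica.

Do not reach first for magnesium and a larger dose. They may fill the field, but the resulting sheets can be flat, probably because direct adhesion suppresses the bending that a flexible tag permits. Faster scanning cannot recover that shape.

Begin with about 50–100 ng, adjusting for your cell, and allow tens of minutes. If the surface remains empty, drop the pH by half a unit or add slightly more protein. Aim for separate islands.

Check that the islands stand somewhat taller than the protein's structural thickness. Measure slope in single frames as arctan(rim rise / horizontal distance), since patches rearrange during a movie.

This advice rests on one protein family, and some tethered proteins remain flat. Check any curvature with a second linker or a short lysine tag.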